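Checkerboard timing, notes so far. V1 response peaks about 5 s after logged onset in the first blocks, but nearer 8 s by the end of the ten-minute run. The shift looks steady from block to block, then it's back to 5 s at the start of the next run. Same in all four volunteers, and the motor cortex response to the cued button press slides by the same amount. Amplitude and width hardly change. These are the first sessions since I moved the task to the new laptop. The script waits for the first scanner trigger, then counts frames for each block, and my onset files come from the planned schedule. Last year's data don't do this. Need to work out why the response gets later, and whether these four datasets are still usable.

My best bet is that the stimuli really ran late, and my onset files don't know it. Three seconds in ten minutes is 0.5%, which frame counting would accumulate and each new trigger would reset. Adaptation wouldn't shift visual and motor responses equally while preserving their shape.

Possible sources, likeliest first:

- The laptop drops frames. About 180 per run at 60 Hz would do it, so I should check display mirroring, power saving and vertical sync.
- The refresh rate is lower than the script assumes. It would need to be about 59.7 Hz, since 59.94 explains only 0.6 s.
- The TR in my analysis is slightly too long, which I can check against the DICOMs.

The quickest test is to run the task on the scanner display, logging every flip before changing any settings. Occasional long intervals mean dropped frames, while uniformly long ones mean a refresh mismatch.

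All four datasets should be usable. I'll rebuild onsets from actual timestamps if any were saved, or otherwise multiply onsets and durations by the measured ratio of actual to planned run length, about 1.005. If the overrun won't reproduce, I can estimate it from V1 and verify that motor latency flattens too.

For future sessions, I'll schedule blocks by clock time from the first trigger and log every actual onset and trigger.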